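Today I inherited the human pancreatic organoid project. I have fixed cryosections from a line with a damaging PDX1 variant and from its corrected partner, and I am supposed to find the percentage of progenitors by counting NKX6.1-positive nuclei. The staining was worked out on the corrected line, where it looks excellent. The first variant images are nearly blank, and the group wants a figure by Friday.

PDX1 lies upstream of NKX6.1, so I could be looking at dim progenitors. The corrected line cannot tell me whether I would detect those. I'll optimize on adjacent variant sections, comparing citrate, acetone and their combination against no-primary controls. The acetone step takes 10 minutes at −20°C, followed by 10 minutes drying in air before blocking. I'm borrowing it from limited experience with PAX7, and it could harm this epitope. I'll stain both lines with the best condition, check SOX9 as a second marker, and plot number and brightness separately.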